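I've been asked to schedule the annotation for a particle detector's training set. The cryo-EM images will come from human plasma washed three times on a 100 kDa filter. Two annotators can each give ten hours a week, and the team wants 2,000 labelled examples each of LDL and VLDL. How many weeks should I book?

Any estimate based on abundance assumes that whatever is present can be seen. But when a picture collapses a whole layer into one plane, overlapping small molecules make a mottle, and modest objects vanish into it long before large ones do.

I'd naturally budget least time for LDL, since it is commonest. Yet it is the class that plasma protein hides. Chasing the quota, my annotators could end up circling grain and teaching the detector to do likewise.

Washed 100 kDa retentate still holds enough protein to leave LDL putative, even on good grids showing VLDL and occasional small vesicles. A 35 nm size exclusion column would remove the grain but deplete LDL too. So I'll time a pilot annotation of the filled 30–80 nm spheres and book the VLDL weeks from that. Candidates of 18–25 nm stay out of the ground truth, and the LDL quota waits for purified material.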